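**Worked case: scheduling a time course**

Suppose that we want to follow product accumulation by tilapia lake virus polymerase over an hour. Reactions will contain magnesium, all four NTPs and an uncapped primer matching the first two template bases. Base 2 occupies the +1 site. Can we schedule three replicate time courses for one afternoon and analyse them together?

Primer and nucleotides all use one active site, and sharing can shut out a disadvantaged participant. In peptide database searches, for instance, a wrong sequence can outscore the true one and take its spectrum.

The corresponding disadvantage for a primer is pairing beyond the +1 base. With this enzyme, a three-match primer reaches for a sequestered base. It extends weakly in a partial mix and fails when CTP is added, probably because CTP wins the site.

Our primer has no such overreach. Its second match puts its 3′ end opposite +1, as the template's position requires, and it works with CTP present. Keep the schedule. Start three independent reactions with the complete mix, quench samples at matching times, and plot mean product against time.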